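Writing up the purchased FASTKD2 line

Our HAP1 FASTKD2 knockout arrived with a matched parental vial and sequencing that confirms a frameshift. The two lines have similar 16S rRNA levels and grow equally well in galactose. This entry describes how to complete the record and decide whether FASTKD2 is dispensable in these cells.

The parent is HAP1, which can already lack FASTKD2, so the edit may have removed nothing. Reports conflict between laboratories, so test our vial.

1. Measure FASTKD2 and its five relatives in the parent by RT-PCR and immunoblot, including enriched mitochondria. Run 143B alongside to show that FASTKD2 is detectable.
2. If it is absent, use an expressing line, because deleting a silent gene cannot test its function. Note that knockouts of relatives would lack two members.
3. If it is present, remeasure the family in the knockout, because relatives can rise or fall.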